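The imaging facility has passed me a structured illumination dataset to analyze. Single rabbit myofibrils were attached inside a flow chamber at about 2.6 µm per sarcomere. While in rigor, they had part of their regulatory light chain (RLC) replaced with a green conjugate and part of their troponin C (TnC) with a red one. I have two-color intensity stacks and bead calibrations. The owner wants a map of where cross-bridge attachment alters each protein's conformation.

What would these images look like if conformation were identical everywhere? I would still expect bands. Subunits supplied in rigor tend to settle outside overlap, whichever microscope views them afterward. I could argue that strained heads shed RLC faster, but accessibility seems to win.

Half a sarcomere minus a 1.1 µm thin filament puts the overlap boundary 0.2 µm from the M-line. I therefore predict strong green in the P-zones flanking the bare zone, and strong red in the I-bands. Sharper optics may separate the green peaks, but cannot remove uneven uptake.

Since published experience is inconsistent, I'll test this. For each color, I'll convolve regional densities with the bead profile, start nonspecific binding at 10%, and compare the fit with a constant-density version.

For conformation, I must request four-channel polarization measurements with probes that report protein orientation. Those give P2 = (3⟨cos²θ⟩ − 1)/2, θ being the probe's tilt from the axis. I'll fit that as blur(density × P2)/blur(density), using that instrument's own blur, and check that relaxed TnC comes out flat.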